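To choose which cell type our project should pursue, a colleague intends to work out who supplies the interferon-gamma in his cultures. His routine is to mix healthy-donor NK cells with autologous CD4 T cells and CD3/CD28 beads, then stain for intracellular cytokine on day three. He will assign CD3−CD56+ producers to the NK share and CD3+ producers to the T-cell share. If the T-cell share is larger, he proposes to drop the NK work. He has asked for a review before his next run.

These shares arise from assigning each cytokine-positive event to a lineage by its surface markers, and the culture itself changes those markers. A fraction of NK cells acquire CD3 from activated CD4 T cells, and many stain dimly for CD4. His scheme would put roughly 5–40% of the NK cells in the T-cell gate. Any producers among them would be subtracted from one share and added to the other, which could reverse a close decision. A fixed correction will not do, because the misplaced fraction varies and need not produce cytokine at the average rate.

He should stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and only then add them to the T cells, keeping NK-only controls. Among live singlets, CFSE-positive cells count as NK cells whatever their CD3 or CD4, including those dimmed by division. T cells are the CFSE-negative, CD3-positive events.

The decision about the NK work should wait for that run, with the NK share calculated as CFSE-positive producers divided by all producers.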